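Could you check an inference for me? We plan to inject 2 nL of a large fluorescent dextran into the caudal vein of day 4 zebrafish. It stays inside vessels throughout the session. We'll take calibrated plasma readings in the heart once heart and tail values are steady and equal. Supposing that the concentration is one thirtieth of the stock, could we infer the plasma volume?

You are applying a dilution formula just downstream of an injection site. That can fail when what matters happens before mixing. Metronidazole given by this vein, for instance, can ablate nitroreductase-expressing heart cells without detectable retinal loss, despite a tiny body-wide average, probably because the heart receives the bolus first.

Such an effect needs uneven concentrations, though, and you will read only after they have equalised. The tracer keeps no record of its first passage. Use the ordinary calculation: 2 nL × 30 gives about 60 nL of circulating plasma at the time of measurement.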